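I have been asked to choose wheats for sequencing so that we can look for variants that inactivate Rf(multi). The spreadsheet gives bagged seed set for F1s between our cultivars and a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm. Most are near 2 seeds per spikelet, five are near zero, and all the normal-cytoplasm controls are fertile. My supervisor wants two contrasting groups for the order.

Most people would sequence those five as the defective group, but I could end up comparing functional alleles with functional alleles. F1 sterility need not originate on 1BS, even with fertile controls. First I'll cross those F1s, as females, to the 1RS.1BL maintainer and bag marker-selected 1B + 1RS.1BL offspring. Families matching a single-dose restorer control, around 2 seeds per spikelet, join the functional group. The sparse evidence suggests that all five might, without any extra dose. Only sterility that survives more backcrosses and another tester earns a place in the defective group.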